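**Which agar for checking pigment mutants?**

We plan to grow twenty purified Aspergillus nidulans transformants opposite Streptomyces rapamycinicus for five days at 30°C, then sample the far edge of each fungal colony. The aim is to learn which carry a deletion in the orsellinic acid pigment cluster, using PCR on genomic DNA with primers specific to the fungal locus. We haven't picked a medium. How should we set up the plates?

**Best answer**

Stray bacterial DNA is the obvious worry, but your specific primers take care of it.

You will have many cells depending on one modest source of signal, and sharing can weaken a response. In this pairing, dense mycelium barely turns yellow, possibly because each cell is underdosed. People scoring colour therefore use feeding plugs in agar without added carbon or nitrogen.

Your colonies may well be poorly induced too. But that only misleads someone whose readout depends on induction, and a deletion is present in the DNA whether or not the pathway is active.

Use ordinary glucose minimal agar with any required supplements. Scrape off some young growth, extract DNA, and run the PCR with parental and no-template controls. Call each genotype from its bands.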